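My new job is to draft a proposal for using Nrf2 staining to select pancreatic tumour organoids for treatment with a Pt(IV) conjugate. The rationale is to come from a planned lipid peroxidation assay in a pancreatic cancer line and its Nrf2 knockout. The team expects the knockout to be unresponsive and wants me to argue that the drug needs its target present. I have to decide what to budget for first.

The whole selection scheme rests on why that knockout would be silent. If it simply gets less active drug, I could be staining for Nrf2 when I ought to be measuring delivery or activation. I know that liver cancer cells lacking Nrf2 can lose a Pt(IV) nanoparticle response and retain a cisplatin response, probably because they reduce the prodrug more slowly. For pancreatic cells, that gives me grounds to check.

I can't borrow a cisplatin control from the literature, where results vary from lab to lab. I'll request vehicle, conjugate and free cisplatin together in our two lines, with baselines reported.

The main expense will be a time course in each genotype, covering total cellular platinum plus liquid chromatography–mass spectrometry for intact conjugate and released ligand. Measuring glutathione would be cheaper, but no value would settle anything when protein cysteines can be the reductant. I'll also reserve money for a repeat at matched active-drug exposure.

These measurements go first in the budget, and the organoid staining will wait until they support target dependence.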